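A cell biologist would naturally assume that a cell gaining mass faster is building itself faster. Early in mitosis, though, the excess may come from swelling, possibly through ion uptake, which weighing in liquid can't distinguish from synthesis.

Similarly, Congo red lost from a centrifuged culture is taken to have bound bacterial polysaccharide, although gentamicin in the medium can also precipitate this dye. Each total has a second contributor hidden under the first one's name.

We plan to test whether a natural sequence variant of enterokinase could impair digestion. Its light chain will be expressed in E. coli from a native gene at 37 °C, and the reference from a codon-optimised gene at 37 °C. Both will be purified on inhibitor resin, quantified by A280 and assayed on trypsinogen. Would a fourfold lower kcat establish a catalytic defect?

This calculation also treats an inclusive total as one ingredient, and so risks overstating it.

- **Total:** mass gain, dye loss, A280.
- **Intended quantity:** biosynthesis, polysaccharide, fully active enzyme.
- **Extra contributor:** swelling, precipitation, probably misfolded enzyme.

Extra impaired protein in the variant preparation would lower its kcat, making a harmless substitution look damaging.

No defect would be established. Codon choice and expression temperature can produce a gap this large between identical light chains, and inhibitor purification doesn't erase it. Introduce the substitution into the reference gene, express both at one temperature, and compare independent preparations, ideally per titrated active site. Then remake the pair at a second temperature and check that their ratio persists.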